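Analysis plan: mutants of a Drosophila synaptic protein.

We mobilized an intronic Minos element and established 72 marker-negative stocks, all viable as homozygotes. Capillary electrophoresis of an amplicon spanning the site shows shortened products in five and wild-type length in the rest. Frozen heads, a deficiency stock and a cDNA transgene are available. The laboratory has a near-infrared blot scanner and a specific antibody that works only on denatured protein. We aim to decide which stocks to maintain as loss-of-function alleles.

The 67 wild-type-length products describe only the DNA between two primers. However finely it is sized, that interval cannot reveal a lesion kilobases away, and a Minos line can lack detectable protein despite complete excision and intact exons. All 72 stocks will therefore be immunoblotted before any is discarded or named a control.

1. We will validate the assay by confirming that the band is strong in control heads and absent from a known null. Lacking one, we will compare homozygous deficiency embryos with control embryos, provided embryos express the protein.
2. Independent homozygous extracts from every stock will be run with positive and null controls on each membrane, within the linear range.
3. We will define S as band intensity minus local background, divided by total lane protein. Residual signal is (S_line − S_null)/(S_control − S_null). Variation among control extracts will set the cutoff.
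4. Reproducibly low stocks will advance regardless of amplicon length. Stocks with normal protein and no other sign of a lesion will be dropped. The five deletions will be retained, because an inactive protein can keep its epitope.
5. Candidates will be crossed to the deficiency and, if obtainable, an independent null. Protein and quantitative phenotypes will be compared with the corresponding heterozygotes. Stocks that fail to complement will be tested for cDNA rescue.
6. We will sequence the entire locus, introns included, alongside the parental chromosome and a precise excision with normal protein and phenotype. This separates new lesions from strain polymorphisms.
7. Small noncoding changes will be examined for conservation across Drosophila species. Genetically confirmed alleles will be kept even if their sequence looks harmless.

Such hidden alleles are thinly documented, and our blots will show whether this collection contains any. A missing band cannot separate a null from a strong hypomorph, nor does conservation prove causation, so key findings will be repeated with an independent allele.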